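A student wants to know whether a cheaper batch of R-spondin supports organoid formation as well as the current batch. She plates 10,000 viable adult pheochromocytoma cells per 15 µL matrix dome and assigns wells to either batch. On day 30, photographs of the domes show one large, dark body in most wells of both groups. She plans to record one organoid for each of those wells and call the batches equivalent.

**1. Do the photographs support her conclusion?**

They do not. Cells inside these domes can form a web that contracts into a dense cluster by about four weeks, so each dark body may be such a cluster. Organoids can emerge outside the dome from around day 14, where her photographs would miss any difference between batches.

**2. What should she measure instead?**

She should scan every well wall to wall at 4×, including the dome's depth. With one size threshold, she should count outside organoids, inside organoid-like structures and dense clusters separately. Yield is organoids divided by 10,000, reported by location and day, with clusters excluded. Future plates need baseline and weekly scans to rule out plated aggregates and check this pattern, which rests on little evidence.

**3. How should her handling change?**

She should withdraw medium gently from a clear spot and inspect it, since earlier feeds may have removed loose organoids. At harvest, she should collect the medium and rinse the floor before dissolving the dome, keep clusters separate, and rescan for anything left behind.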